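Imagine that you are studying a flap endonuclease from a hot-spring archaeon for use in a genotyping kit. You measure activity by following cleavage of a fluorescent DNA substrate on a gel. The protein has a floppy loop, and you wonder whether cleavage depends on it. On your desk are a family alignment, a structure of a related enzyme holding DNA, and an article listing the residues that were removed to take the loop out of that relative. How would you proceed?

Most of us would copy the article's deletion, see cleavage collapse, and declare the loop essential, but that experiment may remove two different things. A loop has a mobile body, and it has hinges where it joins the folded protein. Hinges can be ordered and can position the substrate. Cut one residue too far, and you may credit dozens of residues with the work of a single arginine.

Would the familiar controls warn you? They would not. DNA can bind with normal affinity while lying wrongly in the active site. And a mutant that handles an easy substrate but fails on a hard one could be missing either the body or that one contact.

So plan the proteins as a set. Begin with the structure, find both endpoints, and mark the neighbors that touch DNA. If you had no structure, you would suspect conserved residues at the edges, above all arginine and lysine.

Now make the construct that counts most, a deletion of the disordered, variable interior that spares everything you marked. If you also want the published deletion, give it a twin with just the suspect residue restored. Lacking a clear suspect, shorten that deletion from each end in turn. Then go back to the intact enzyme and change each suspect to alanine.

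Dilute every protein, including wild type, across about three orders of magnitude, and ask how much gives the same cleavage.

Suppose the interior deletion and the twin are active, and the alanine mutant is poor. Then the hinge caused the defect, and this assay does not need the body. Suppose instead that the hinges are intact, the protein is folded, and cleavage still suffers. Then the body probably contributes, as some do, and you should mutate its conserved residues in combination because they may be redundant. Either answer covers one loop and one activity, so repeat the comparison before claiming more.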